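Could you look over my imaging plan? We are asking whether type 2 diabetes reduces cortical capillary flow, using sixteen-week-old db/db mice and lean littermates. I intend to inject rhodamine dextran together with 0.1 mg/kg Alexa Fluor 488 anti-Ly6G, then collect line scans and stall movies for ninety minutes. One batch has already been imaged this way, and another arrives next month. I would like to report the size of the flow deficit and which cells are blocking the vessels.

Split that injection in two, and measure flow before the antibody goes in. In amyloid mice, even a labelling dose that leaves neutrophil numbers intact can raise cerebral flow, probably because the cells adhere less well. Healthy controls have few stalls and show little response. If neutrophils plug capillaries in your diabetic mice, the same injection could help them selectively and conceal part of the deficit.

The evidence is narrow even for amyloid models, and reports from different groups conflict. For diabetes, treat it as a possibility that next month's batch should test.

1. Give dextran alone and collect resting line scans. Use these for your headline comparison.
2. Score stalls as dark, unmoving gaps in the plasma. Only then give anti-Ly6G to see which cells are neutrophils. Some may detach, so expect that later stall numbers and durations could run low. Finding bright cells still in place does not rule this out.
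3. Revisit the same regions over the full ninety minutes in both diabetic and lean mice. Give other animals of each genotype an isotype antibody or vehicle, so that you can separate the response from drift. The genotype-by-treatment interaction tests whether labelling changes the gap.
4. Use that calibration for your first batch, provided the ages match. Call its fractional deficit d, the antibody-evoked fractional rise in diabetic mice a, and the rise in lean mice w. Estimate the untreated deficit as 1 − (1 − d)(1 + w)/(1 + a). Include the error in every term, and see whether the answer agrees with the new batch's baseline deficit.
5. Should the calibration fall through, present the first batch explicitly as flow after anti-Ly6G, noting that it may understate the effect of diabetes. A correction taken from amyloid mice, or scaled down from a higher dose, would not be justified.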